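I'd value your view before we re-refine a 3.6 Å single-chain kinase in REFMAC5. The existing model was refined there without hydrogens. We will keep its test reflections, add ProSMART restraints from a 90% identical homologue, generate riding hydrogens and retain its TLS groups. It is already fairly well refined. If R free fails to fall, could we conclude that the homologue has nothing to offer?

Most people would first ask whether the two R free values use the same reflections, but you are keeping the test set.

I would look instead at the second change travelling with your intended one. A change can add no adjustable parameters and still shift the score, so a gain and a loss may cancel unseen.

Your restraints are the possible gain, probably modest for a well-refined model. The hydrogens are the likely loss: at worse than 3 Å, REFMAC5 usually gives an R free about half a point higher with them. The cause is unknown. A flat result could therefore make you discard a useful homologue.

Use MAKE HYDROGEN NO and leave X-ray weighting automatic. Run 40 cycles with homologue restraints and no jelly-body restraints. Then refine that output for 20 cycles, replacing the homologue restraints with jelly-body restraints at sigma 0.01. Judge the homologue against a hydrogen-free run using jelly-body restraints alone.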